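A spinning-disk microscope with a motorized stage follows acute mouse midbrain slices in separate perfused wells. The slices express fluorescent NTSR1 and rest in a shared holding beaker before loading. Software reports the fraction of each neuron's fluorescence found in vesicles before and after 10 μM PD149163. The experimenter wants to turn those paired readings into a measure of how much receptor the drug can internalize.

The first reading follows live sectioning, which probably releases neurotensin. Let b be the resting vesicular fraction and e the extra fraction internalized during preparation. If agonist moves a share f of the remainder, the change is approximately f(1 − b − e). Subtracting baseline thus still leaves a shortfall of fe.

To reduce e, block receptors reversibly: recover and hold slices in 1 μM SR48692, withdrawing it just for baseline imaging and stimulation. With 10 μM PD149163, f stays substantial despite residual blocker. Since e is unquantified, estimate it by comparing protected and unprotected baselines.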